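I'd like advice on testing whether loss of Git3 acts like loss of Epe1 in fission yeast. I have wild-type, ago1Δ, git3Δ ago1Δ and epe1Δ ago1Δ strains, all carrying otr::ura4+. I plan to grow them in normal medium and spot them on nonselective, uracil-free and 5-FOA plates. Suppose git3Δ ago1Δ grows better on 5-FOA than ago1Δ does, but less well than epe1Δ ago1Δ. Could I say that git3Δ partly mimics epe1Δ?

Yes, that reading is sound. The trouble with git3Δ arises in the tetracycline release assay, where TetR-Clr4-SET silences tetO-gfp+. In that system the mutant is already less silenced before release, so later GFP-off fractions cannot be read simply as memory. Your strains report on pericentric heterochromatin through otr::ura4+, with no tethered initiator and no release step. In ago1Δ cells, RNAi is absent and pericentric silencing depends on inheritance, which makes this a workable test for git3Δ.

Spot matched serial dilutions of all four strains, and repeat with independent cultures. Use the nonselective plate to judge loading and general growth. Silencing of ura4+ allows growth on 5-FOA, while expression supports growth without uracil. Wild type shows the silenced state, ago1Δ shows its loss, and epe1Δ ago1Δ shows the restoration you are comparing against.

Expect git3Δ to restore silencing partially. If your plates show the intermediate pattern you describe, write that git3Δ partly mimics epe1Δ in restoring pericentric silencing to ago1Δ cells.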